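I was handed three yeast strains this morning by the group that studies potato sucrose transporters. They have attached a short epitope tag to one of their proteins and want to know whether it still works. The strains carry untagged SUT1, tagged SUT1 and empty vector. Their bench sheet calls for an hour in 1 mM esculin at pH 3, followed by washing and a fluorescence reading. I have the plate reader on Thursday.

The fluorescence comes from esculin carried into the cells, at a fraction of the maximum rate given by S/(Km + S), where S is its concentration. When Km lies far above S, a working protein can vanish into background. That is the risk with low-affinity SUT4 types, for which I would move to 8 mM at pH 5 and verify the signal by sucrose competition.

Both of my constructs are SUT1, though. Its sucrose Km is near 1 mM, and the standard assay suits it, so I will follow the sheet as written.

I will shake each pellet in 200 µL of the 1 mM solution for 60 minutes at 30 °C, spin, and wash twice. Then I will read emission at 454 nm with excitation at 367 nm and correct for OD600. Labs do not all get the same performance from this assay, so I will check that untagged SUT1 clears the vector on my plate. If it does, I can report the tagged strain's uptake relative to it, after subtracting background from both.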